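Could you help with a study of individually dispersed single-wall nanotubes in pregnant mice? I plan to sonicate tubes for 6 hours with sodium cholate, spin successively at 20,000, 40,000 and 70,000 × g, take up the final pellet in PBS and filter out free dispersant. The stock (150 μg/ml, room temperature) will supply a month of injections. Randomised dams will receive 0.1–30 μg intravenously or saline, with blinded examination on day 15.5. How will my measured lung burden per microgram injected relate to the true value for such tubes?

Cholate keeps nanotubes apart by forming a charged layer on their surfaces. That layer exchanges rapidly with cholate in solution, so it lasts only while enough free surfactant is present. Filtering out the free dispersant strips the tubes, and the salt in PBS screens what repulsion remains. Centrifugation also sediments bundles preferentially, so your final pellet is likely to be enriched in them, with the best-dispersed tubes left in the supernatant.

Would clumping be enough to matter? Here it would. Nearly bare tubes at 150 μg/ml can aggregate within hours to days, and you plan to store them for a month. After intravenous injection, the first capillary bed they meet is the lung, which traps clumps larger than a few micrometres.

Your lung burden per microgram will therefore probably overestimate the value for individually dispersed tubes, possibly by a large margin. It may also drift as the stock ages, and settling will make the delivered dose unreliable. Randomisation and blinding cannot correct this, and any toxicity could reflect aggregates obstructing vessels.

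Keep the high-speed supernatant and exchange the cholate for a coating that stays attached, such as phospholipid-PEG, before removing excess dispersant. Prepare fresh batches, and check concentration and dispersion in the injection medium on each dosing day, using absorbance and near-infrared fluorescence backed by atomic force microscopy.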